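Anyone mapping the gene-silencing complex HUSH might assume that finding its subunit MPP8 means finding the complex. But MPP8 also occupies the genome independently, so its signal can increase where HUSH is being lost. The defining subunit, TASOR, must be measured too.

Likewise, the protein CD115 is taken to identify macrophages, although apparent dendritic cells in the resting mouse abdomen also display it and get counted with them. Both markers have more owners than their users suppose, which exaggerates the intended one.

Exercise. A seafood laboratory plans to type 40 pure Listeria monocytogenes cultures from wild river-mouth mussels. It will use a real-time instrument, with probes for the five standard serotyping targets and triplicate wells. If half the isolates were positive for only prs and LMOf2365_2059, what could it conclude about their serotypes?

Solution. The two-gene profile corresponds to MPP8 or CD115, and unfamiliar mussel strains are its possible extra owners. We should suspect an overcount of 1/2b, concealing other serotypes, although its extent in mussels is unknown.

With conventional PCR on water isolates, this profile extends beyond 1/2b, 3b and 7. It includes a 4b clone lacking LMOf2365_1900, and 1/2a strains that lost lmo0737 and gained LMOf2365_2059. Probes and triplicates examine those same genes, so they should fare no better. Report "PCR profile IIb, serotype unconfirmed". Before entering serotypes, test those twenty cultures with full O and H antisera, or sequence them and cluster their core genomes with references of known serotype.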